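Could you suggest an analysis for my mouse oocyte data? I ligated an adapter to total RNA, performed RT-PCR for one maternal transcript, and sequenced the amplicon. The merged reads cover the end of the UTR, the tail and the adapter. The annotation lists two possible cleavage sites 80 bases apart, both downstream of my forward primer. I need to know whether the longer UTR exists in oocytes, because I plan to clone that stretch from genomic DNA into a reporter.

Your existing reads can answer this by ordinary alignment.

Trim the adapter and align the merged reads to the genome, allowing the tail to remain unaligned. Record the last matching base of each read and group nearby endpoints. Then look for reads that pass continuously through the first annotated site, match the intervening 80 bases, and enter an untemplated tail near the second. A clear cluster of these supports the longer UTR. If the genome has adenosines at the boundary, give the endpoint as a small interval.

This library type does need outside confirmation when someone interprets non-A bases within the tail, because it can show far more uridine at the tail's start than other methods do. Your question concerns the presence of a long, genome-encoded stretch. Overcounted tail uridines cannot create 80 bases of matching sequence, so a second library type is unnecessary.

Report the supporting read count and, if the distal cluster is there, go ahead and design your cloning primers around it.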